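Digestion can remove more than you asked it to, and what it takes may look as though it was never there. When cells are repeatedly harvested from heart tissue in serum-free medium, the protease probably strips the dish's fibronectin coating as well. New cells cannot grip, yields fall, and the tissue is wrongly written off.

Protease meant to shave bacterial surfaces can also enter leaky cells and destroy internal proteins. An anchored control protein may persist, possibly because it is harder to reach, so the damage goes unnoticed. In both cases, an unintended loss is read as biology.

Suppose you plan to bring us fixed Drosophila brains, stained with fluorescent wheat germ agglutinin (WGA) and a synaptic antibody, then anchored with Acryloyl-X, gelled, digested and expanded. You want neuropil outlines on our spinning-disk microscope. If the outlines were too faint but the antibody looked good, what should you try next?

Your stain passes through an enzyme before we see it, and poorly secured material may not emerge. WGA could be going the way of the coating, with the antibody as the misleading survivor, so you might discard perfectly good specimens.

In mouse brain, even bright WGA can be poorly retained, probably because it has few lysines for anchoring. Antibodies don't predict this. Experience is mixed, and in flies we only suspect it, so compare integrated signal from the same volume before and after expansion. On fresh specimens, try 10 µg/mL biotinylated WGA, then 15 µg/mL acrylamide-modified streptavidin, each overnight with washes, before gelation. Digest, wash, and add 1 µM biotin-coupled fluorophore. If the transfer works, outlines should appear that a no-WGA control lacks.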